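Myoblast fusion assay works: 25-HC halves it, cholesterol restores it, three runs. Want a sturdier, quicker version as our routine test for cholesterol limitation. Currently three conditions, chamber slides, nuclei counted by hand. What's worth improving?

I'd move to 96-well imaging plates with automated counting, but first check what your rescue means. In some cells, soluble cholesterol restores the SREBP-2 target genes that 25-HC represses, possibly because its cyclodextrin carrier binds 25-HC. Fusion could then recover simply because the inhibition is gone, which would repeat just as well as a true rescue.

Run one validation with your three conditions plus cholesterol alone and matched empty carrier with and without 25-HC. Measure HMGCS1, LDLR, FDFT1 and DHCR7 mRNA in parallel wells after 16 to 24 hours. If fusion recovers while these stay suppressed, cholesterol is probably bypassing the block. If they rebound, the assay can't distinguish cholesterol supply from resumed synthesis or neutralised 25-HC, and upstream intermediates could still matter. In that case, or if empty carrier rescues, switch to LDL at around 50 µg protein/mL or cholesterol from ethanol at 10 µg/mL. LDL uptake falls with 25-HC, so another option is a one-hour pulse of the complex, washed off before returning to 25-HC. Recheck the transcripts whenever you change formulation, cell line or timing. Reproducing the defect and rescue with a synthesis inhibitor such as NB-598 in lipoprotein-deficient serum would strengthen the case.

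For the routine version, coat optical plastic plates with gelatin or Matrigel, since myotubes hold poorly on glass. For C2C12, start around 10,000 cells per well and differentiate near confluence. Use four to six wells per condition, fill the edge wells with PBS, and keep the carrier and cholesterol-only controls. Titrate 25-HC once and choose the lowest dose that gives a clear drop without cell loss.

Fix at one time point, usually day three or four, stain for myosin heavy chain and DAPI, and image four to nine preset fields at 10x. CellProfiler or Fiji can score the fraction of nuclei in myosin-positive cells with at least three nuclei. Check this against a few hand counts, because touching myotubes get merged. Also report total nuclei and the myosin-positive fraction to separate toxicity and poor differentiation from failed fusion.

Reserve one serum lot and keep passages narrow, since serum cholesterol shifts the response. A split-luciferase fusion reporter is only worth building if you expect hundreds of conditions.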